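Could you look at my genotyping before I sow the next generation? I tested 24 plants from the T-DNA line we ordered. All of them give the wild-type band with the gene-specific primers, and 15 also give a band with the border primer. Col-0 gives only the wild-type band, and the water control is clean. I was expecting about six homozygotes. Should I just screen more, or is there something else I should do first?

Hold off on screening more. Zero homozygotes in 24 has about a 0.1% chance under normal segregation. Your 15:9 fits homozygous lethality well, though poor gamete transmission or a misleading wild-type band could also explain it.

First check that your gene primers flank the insertion and can't amplify a paralogue, and sequence the border product to confirm the site. Then open five to ten green siliques on several carriers, with Col-0 alongside. About a quarter white or shrivelled seeds suggests embryo lethality, while half undeveloped ovules suggests a female defect. If the siliques are full, cross reciprocally with Col-0 to test transmission, especially through pollen.

Sow the carriers' seed on half-strength MS plates and genotype the runts too, since weak homozygotes are easily lost at transplanting.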